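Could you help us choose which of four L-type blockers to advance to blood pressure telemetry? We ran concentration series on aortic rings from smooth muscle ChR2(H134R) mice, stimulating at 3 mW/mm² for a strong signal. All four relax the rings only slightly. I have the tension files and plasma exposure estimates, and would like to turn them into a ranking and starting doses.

Hold off on ranking or dosing. Light that bright sustains most contraction even with L-type channels fully blocked, apparently because ChR2 admits calcium itself. That route is inferred from pharmacology, but you can test the bypass directly.

Record seven-minute plateaus across 0.01 to 7 mW/mm², with and without 1 µM nifedipine. Find the highest intensity where 1 − T(nifedipine)/T(control) reaches 0.95, T being tension. Rerun your compounds below it on fresh rings, accepting weaker force, and rank from those results. Bright light also alkalinizes the cells, so verify stable intracellular pH before exceeding 0.1 mW/mm².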